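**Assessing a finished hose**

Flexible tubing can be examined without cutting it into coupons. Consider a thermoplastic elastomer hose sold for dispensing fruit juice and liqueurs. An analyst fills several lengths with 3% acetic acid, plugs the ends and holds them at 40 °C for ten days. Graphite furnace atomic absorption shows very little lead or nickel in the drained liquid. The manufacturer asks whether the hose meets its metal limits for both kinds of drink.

Which liquid extracts the most metal from an elastomer depends on the element and the formulation, whatever instrument reads the extract. Acid sometimes wins, but 50% ethanol can release much more nickel or lead, the latter occasionally by over a hundredfold. The present pass therefore covers only the juice. Fill unused lengths with 50% ethanol and expose them identically, using blanks and calibration suited to that liquid. For every element, take the larger of the acid and ethanol concentrations and compare it with the limit. No conversion factor can replace the second measurement.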